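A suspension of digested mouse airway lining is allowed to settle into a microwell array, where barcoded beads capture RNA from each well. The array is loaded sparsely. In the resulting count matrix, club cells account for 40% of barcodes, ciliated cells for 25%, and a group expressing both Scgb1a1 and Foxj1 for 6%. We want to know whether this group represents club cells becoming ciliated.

Begin with what a barcode labels, which is everything in one well. Sparse loading makes independent arrivals rarely coincide, but two attached cells arrive as one particle. Loading statistics therefore cannot bound the doublet rate.

Let d be the fraction of barcodes containing pairs. Under random pairing, a pair contains types A and B with probability approximately 2 × fA × fB, where each f is a barcode fraction. Hence d ≈ fAB / (2 × fA × fB). Here, 0.06 / (2 × 0.40 × 0.25) gives 30%, a level that epithelial estimates can reach even after sorting. Preferential attachment makes this formula overshoot.

Because a pair pools its RNA, its normalized profile should approximate (A + B) / 2, where A and B are the parents' mean normalized profiles. Calculate this per sample and correlate it with the group's mean, looking for a working threshold of 0.99 and a better fit than either parent gives.

Pooling also predicts more UMIs and genes than either parent, no exclusive markers, and concentrated DoubletFinder calls at a 20% starting rate. If all four predictions hold, exclude the group as putative doublets. Otherwise retain it, and confirm co-expression in situ before claiming a transition.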